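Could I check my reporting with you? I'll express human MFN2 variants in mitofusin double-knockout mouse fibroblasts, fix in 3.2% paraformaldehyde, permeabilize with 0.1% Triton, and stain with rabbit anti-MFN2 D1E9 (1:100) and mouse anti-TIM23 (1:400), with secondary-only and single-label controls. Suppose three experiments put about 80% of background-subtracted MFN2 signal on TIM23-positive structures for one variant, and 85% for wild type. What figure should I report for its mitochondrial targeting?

My first question is whether the signal on mitochondria really is MFN2. Secondary-only and single-label controls cover secondary background and bleed-through, but they would not reveal D1E9 binding another mitochondrial protein. The most obvious candidate, MFN1, is absent from these cells, as is endogenous MFN2. For a variant that was really only 50% mitochondrial to read as 80%, a purely mitochondrial contaminant would have to supply 60% of all the signal. That seems unlikely for an established monoclonal detecting expressed MFN2. An untransduced coverslip would document the background easily, but I see no reason to discount the result.

I also consider what overlap can resolve. TIM23 is in the inner membrane and MFN2 in the outer, but their separation is far below ordinary optical resolution, so TIM23 is a suitable marker. Blur and thresholding will leave some real mitochondrial signal outside the mask, perhaps more if the variant's mitochondria are fragmented. That could account for a few percentage points. It could not plausibly turn a diffuse protein into one with 80% overlap, because mitochondria occupy a minority of a spread fibroblast's area. Wild type at 85% supplies the practical benchmark.

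I would report the measured figure: about 80% of the variant's MFN2 signal lay on TIM23-positive mitochondria, compared with 85% for wild type, giving the spread across the three experiments. That is about 94% of the wild-type value if you want a relative figure too. I would describe the variant as predominantly mitochondrial, with targeting similar to wild type, and would not call the five-point gap a defect on these numbers alone.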